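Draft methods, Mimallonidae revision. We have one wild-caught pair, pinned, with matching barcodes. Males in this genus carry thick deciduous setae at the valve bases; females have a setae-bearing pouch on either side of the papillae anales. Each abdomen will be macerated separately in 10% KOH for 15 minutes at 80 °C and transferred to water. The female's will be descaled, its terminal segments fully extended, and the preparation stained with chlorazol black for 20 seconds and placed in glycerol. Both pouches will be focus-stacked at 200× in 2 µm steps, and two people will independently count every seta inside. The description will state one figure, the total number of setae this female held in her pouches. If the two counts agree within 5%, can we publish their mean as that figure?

Agreement within 5% would tell me that two people see about the same number of setae in the finished preparation. The claim concerns how many this female held, so I need to consider what could separate those numbers.

Misassociation doesn't worry me much, given the matching barcodes. Separate maceration rules out male setae drifting across in the bath. Overlap could hide some from both counters, but clearing and 2 µm focus steps should deal with much of that. Fifteen minutes in hot KOH is ordinary treatment and should not dissolve setae.

But am I entitled to assume that they are attached? The male has deciduous setae at the valve bases, which would lie close to the female's terminalia during copulation, and she has pouches containing setae in just that region. Being wild-caught, she may well have mated. Some or all of her setae could therefore be his, lying loose in the pouches. That is only an inference, but if it is right, maceration, transfer, descaling and especially full extension could empty the pouches partly before anyone counts. Both observers would then agree closely on the remainder. With one female, I could not recover the original number afterwards.

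So I would not publish the mean as her total under this protocol. I would photograph the pouches before maceration and again before descaling or extension, checking whether the setae arise from sockets or lie free. I would also keep and search every bath and rinse, tallying matching loose setae separately. The description should then give the mean as the number observed in the pouches after preparation, a minimum for what she held. I am confident that counter agreement alone cannot justify the stronger claim, though the male origin of the setae remains a hypothesis.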